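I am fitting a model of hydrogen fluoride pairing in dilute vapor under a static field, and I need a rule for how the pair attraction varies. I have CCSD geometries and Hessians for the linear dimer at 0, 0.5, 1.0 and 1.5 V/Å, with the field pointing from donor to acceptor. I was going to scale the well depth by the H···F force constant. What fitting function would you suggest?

Change the fitting target before choosing a function. A force constant describes the curvature of a well, and its depth need not follow, so your model could inherit the wrong field dependence.

Keep the linear conformer throughout, including at zero field, and disable automatic reorientation. Optimize one dipole-aligned monomer at every field. Compute CCSD(T) energies for both species, extrapolating the triple- and quadruple-zeta correlation energies with (64E₄ − 27E₃)/37.

Your target is D(F) = 2E_monomer(F) − E_dimer(F), which includes deformation and reorientation costs. Above all, use the same field in both terms, or you will build the stabilization of free molecules into the pair attraction. Fit the model so that the same subtraction reproduces D.

Check the trend against the donor H–F red shift, remembering that a lone molecule also shifts by roughly 80 cm⁻¹ per V/Å. Expect qualitative agreement above about 0.5 V/Å. Close to that field, a red shift can accompany almost unchanged binding, so add points there before choosing a smooth curve through D. Do not assume that the fit transfers to the liquid.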